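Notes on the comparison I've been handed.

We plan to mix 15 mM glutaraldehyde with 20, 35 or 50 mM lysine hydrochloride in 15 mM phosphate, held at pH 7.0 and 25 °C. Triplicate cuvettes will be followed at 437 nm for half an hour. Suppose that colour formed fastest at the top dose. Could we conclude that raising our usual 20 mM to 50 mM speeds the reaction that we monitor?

This sounds like "more is better", which makes me pause. Processes often have a peak, beyond which the side effects of extra input outweigh its benefit. For that to mislead me, though, the chosen dose has to lie beyond the peak.

With lysine hydrochloride, the side effect is probably added salt. At 200 mM, colour comes more slowly than at 20 mM, although high doses eventually finish alike. Someone jumping to that excess would lose speed, and would need a wider series with a salt-matched control.

Our plan contains no such overshoot. In exactly these conditions the rate climbs from 20 mM to about 50 mM, where our doses end. So I can take that result at face value. I'll run the triplicates as written, compare the early slopes, and report that 50 mM develops colour faster.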